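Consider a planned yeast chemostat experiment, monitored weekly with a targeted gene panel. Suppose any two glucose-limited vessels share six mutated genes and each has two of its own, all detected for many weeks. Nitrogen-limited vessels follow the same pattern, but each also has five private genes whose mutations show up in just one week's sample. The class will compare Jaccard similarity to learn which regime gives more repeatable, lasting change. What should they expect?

1. What will pooling all weeks give?

Dividing shared genes by the union gives 6/10 = 0.60 for glucose and 6/20 = 0.30 for nitrogen. The briefly detected private genes enlarge only the denominator.

2. What happens if mutations must be detected at least twice?

Both regimes score 0.60, so the gap falls from 0.30 to zero. It depended entirely on transients.

3. What should the class report?

They should give both versions and compare gap sizes, since lost significance alone would not show equality. Here, persistent mutations support no difference, so they should claim none.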